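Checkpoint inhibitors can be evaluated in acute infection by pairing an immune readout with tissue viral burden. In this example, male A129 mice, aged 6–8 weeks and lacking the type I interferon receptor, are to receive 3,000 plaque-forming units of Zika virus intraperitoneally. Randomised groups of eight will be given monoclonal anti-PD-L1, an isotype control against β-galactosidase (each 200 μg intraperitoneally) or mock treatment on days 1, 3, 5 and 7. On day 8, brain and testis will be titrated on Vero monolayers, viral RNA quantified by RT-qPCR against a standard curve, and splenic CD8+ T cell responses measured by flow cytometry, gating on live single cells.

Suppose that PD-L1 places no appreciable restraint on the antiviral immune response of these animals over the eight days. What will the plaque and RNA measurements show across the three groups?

Blocking PD-L1 lowers viral burden by releasing immune cells from inhibition. If there is no appreciable inhibition to release, CD8+ T cell responses and viral clearance will proceed as they do in the controls.

For the antibody to reduce virus by itself, it would have to bind the virion, block entry or remove a substantial share of infected cells. A monoclonal against PD-L1 has no reason to recognise Zika virus, PD-L1 is not a recognised entry factor, and blocking it is unlikely to eliminate infected neurons or germ cells. Dosing also begins a day after inoculation, when infection is already spreading, and any general effect of 200 μg of IgG is shared by the isotype group. A direct antiviral effect is therefore too remote to alter the prediction.

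Without type I interferon signalling, the mice should carry readily measurable virus in brain and testis on day 8, with RNA copies well above plaque counts because many genomes are not in infectious particles. In each tissue, both plaque titres and viral RNA will be similar across the anti-PD-L1, isotype and mock groups, within ordinary mouse-to-mouse scatter.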